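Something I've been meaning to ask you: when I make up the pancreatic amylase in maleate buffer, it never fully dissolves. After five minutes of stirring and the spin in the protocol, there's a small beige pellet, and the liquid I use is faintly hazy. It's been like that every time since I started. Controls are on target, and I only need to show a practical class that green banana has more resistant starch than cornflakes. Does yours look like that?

I don't have a bench of my own, but yours sounds just as it should. Pancreatic amylase is a crude extract containing insoluble material, which is why the protocol includes a spin. A beige pellet and faint haze are normal, and your controls show that enough enzyme is dissolving.

Keep making it fresh on the day and using the supernatant. There's no need to warm or filter it.

For the class, buy the greenest bananas you can find and prepare them raw, just before use, because ripening and cooking both remove most of the resistant starch. Try one beforehand to check the dilution, as its colour can go off scale. The difference from cornflakes should be visible by eye.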